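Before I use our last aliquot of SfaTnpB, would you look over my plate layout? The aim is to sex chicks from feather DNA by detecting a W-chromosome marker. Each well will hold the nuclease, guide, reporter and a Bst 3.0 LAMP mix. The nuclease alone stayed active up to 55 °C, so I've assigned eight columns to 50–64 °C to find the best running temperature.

Five of your eight columns exceed the nuclease's own limit, and the combined reaction can fail even below it. Reassign the plate to 42–54 °C at two-degree intervals, with about 1,000 copies and paired blanks. Pick by reporter signal over background, since repeated cleavage detects amounts of amplicon too small for a gel.

Save some enzyme to check whether primers and polymerase inhibit cleavage. If so, dilute them and retest the cooler columns with scarce template. Around 46–48 °C should win, but that expectation rests on few targets, so confirm it for your marker.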